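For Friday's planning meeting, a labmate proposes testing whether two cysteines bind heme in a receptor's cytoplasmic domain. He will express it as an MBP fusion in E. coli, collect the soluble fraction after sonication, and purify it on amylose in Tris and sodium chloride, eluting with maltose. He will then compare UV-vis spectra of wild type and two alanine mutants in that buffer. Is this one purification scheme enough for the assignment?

Yes, the scheme suits this protein. A second purification becomes important when a membrane protein is extracted with detergent, because those conditions can alter its apparent heme ligation. MBP-fused transferrin receptor residues 1–100, for example, show a two-thiolate split Soret band in Triton X-100 and mostly lack it in dodecyl maltoside at twice the percentage. For such a fragment, one membrane batch should be purified both ways before ligands are assigned.

His domain comes from the soluble fraction and meets no detergent between lysis and the cuvette. There is no detergent condition to compare, and adding two would answer nothing about the sample he intends to study.

He should prepare wild type and mutants in parallel, blank against the elution buffer, and look for a split band near 370 and 450 nm that the mutations remove. Eluting with maltose already avoids imidazole, which would displace cysteine ligands. The plan should go ahead as written.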